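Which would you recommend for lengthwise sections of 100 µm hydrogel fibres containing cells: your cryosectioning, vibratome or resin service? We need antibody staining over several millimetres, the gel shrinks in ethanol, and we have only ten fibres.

I'd choose cryosectioning, which avoids ethanol and usually preserves antibody binding. Resin generally needs dehydration, and a vibratome would give only one or two slices per fibre.

Fix in 4% PFA for about 30 minutes, using a calcium-containing, phosphate-free buffer if the gel is alginate. Infiltrate with 15% then 30% sucrose, followed by OCT overnight. Lay each fibre straight on an OCT bed already cut flat on the chuck, cover with a little chilled OCT and freeze at once. Keep the chuck's angle and rotation unchanged so the fibre lies in the cutting plane, since a one degree tilt loses about 50 µm over 3 mm. Collect every 10 to 15 µm section on adhesive slides.

Try one fibre first, ideally after practising on cell-free ones. If the gel tears or detaches, switch to whole-mount staining and confocal imaging. At 100 µm thick, that may even be the better route if antibodies penetrate your gel.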